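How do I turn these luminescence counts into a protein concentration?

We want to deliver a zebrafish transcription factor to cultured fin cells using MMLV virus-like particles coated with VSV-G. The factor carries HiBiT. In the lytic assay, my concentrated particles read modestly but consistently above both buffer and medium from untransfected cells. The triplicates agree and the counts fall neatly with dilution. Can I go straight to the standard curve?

Best answer: Going straight to the curve could give you a concentration for a protein that isn't there. MMLV/VSV-G particles can produce light in this assay without any HiBiT, and neither of your blanks contains particles. That background can also replicate tightly and dilute linearly.

Make about three independent preparations carrying the untagged factor, produced and concentrated alongside tagged ones. Measure particle content in all of them by p30 ELISA. Read them undiluted, at 1:10 and at 1:100 on one plate with buffer and standards.

Subtract buffer, then calculate S = T − U × (Pt/Pu) within the linear range. T and U are the tagged and untagged readings, and Pt and Pu are their particle inputs. Convert S to a concentration only if it exceeds three standard deviations of the untagged preparations at that input. Otherwise, report the factor as undetected above particle background.

Confirm a weak positive by immunoblotting. To claim that the factor is packaged, you also need protease protection or fractionation, again with untagged particles alongside.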